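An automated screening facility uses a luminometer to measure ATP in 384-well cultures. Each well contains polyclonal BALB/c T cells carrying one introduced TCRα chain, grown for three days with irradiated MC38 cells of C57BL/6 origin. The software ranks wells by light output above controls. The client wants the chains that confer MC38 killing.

Light tracks ATP, which roughly tracks live cell number, so bright wells chiefly report proliferation. Killing requires no proliferation, so dim wells can hide killers, possibly half of them. Splenocytes with the same MHC can stimulate cultures that the tumor leaves quiet, although their antigens overlap only partly. It follows that the facility should screen against arrested C57BL/6 splenocytes alongside MC38, advance chains exceeding controls with either, and let specific MC38 killing decide. The loss is uncertain on this instrument, so count splenocyte-only killers and assay some double negatives for killing.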